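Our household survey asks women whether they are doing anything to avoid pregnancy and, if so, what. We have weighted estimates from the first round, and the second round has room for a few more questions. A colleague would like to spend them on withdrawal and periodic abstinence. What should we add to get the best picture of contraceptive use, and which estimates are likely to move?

Describe and ask about every method a woman has not volunteered, whether she denied use or already named one. Your colleague's two questions would miss substantial modern use. Even implant and injectable reports can double in some places, possibly because an old insertion does not feel like doing something now.

Use one reference period, such as the past month, and store spontaneous and prompted answers separately. Define traditional methods beforehand as withdrawal and periodic abstinence. Then calculate the changes in the weighted shares using modern methods only (ΔM), traditional only (ΔT) and both (ΔC). Their sum should equal the fall in nonuse.

The modern gain is ΔM + ΔC. When each woman counts under her most effective method, the traditional gain is ΔT, and you should expect the modern gain to be larger. When every method counts, it is ΔT + ΔC, and either may lead. Report both in percentage points.

Findings differ between research groups, and prompts may invite overreporting, so pilot locally and check large jumps against insertion or injection dates.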